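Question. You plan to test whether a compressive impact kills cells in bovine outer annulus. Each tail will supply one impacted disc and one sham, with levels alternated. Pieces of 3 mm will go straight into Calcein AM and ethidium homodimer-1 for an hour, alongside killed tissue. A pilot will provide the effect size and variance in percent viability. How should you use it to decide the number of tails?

Model answer. Variation between animals is the obvious concern, but pairing within tails already allows for it.

More important is that the calculation rests on a probe diffusing into tightly packed material. When access limits a response, the response stays low whatever else is varied. Dried cellulose, for example, accepts almost no grafted polymer until it is reswollen in water, probably because drying closes its pores. Excluding air, the usual suspect, does not address the problem.

Here the packed material is the collagen-rich annulus, and the affected probe happens to be the live stain alone. Sham and impacted discs could both read near zero. Their difference would be compressed and their variance misleading, so the pilot might call for far too many tails, or suggest that impact does nothing.

The measurement must be repaired before any power calculation. Despite small pieces, calcein can miss living outer annulus cells, probably by penetrating poorly, while ethidium continues to label dead ones. Healthy tissue then scores about 3%, against about 90% after digestion. Give all pilot pieces Collagenase P at 1 mg/mL for 1 hour at 37°C before the dyes. Budget also for a freshly dissected control for every region sampled, since killed tissue has no living cells to miss. Once those controls exceed roughly 85%, calculate the number of tails from the spread of the paired differences and the smallest loss worth detecting.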